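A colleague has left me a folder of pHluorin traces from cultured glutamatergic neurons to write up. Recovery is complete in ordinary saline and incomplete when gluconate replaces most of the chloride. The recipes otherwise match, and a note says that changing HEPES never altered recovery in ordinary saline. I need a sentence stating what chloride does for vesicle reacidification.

That HEPES check does not carry over, because trapped buffer starts governing final pH once chloride is replaced. Matching recipes therefore cannot settle this. I will repeat the recordings with chloride, gluconate and methanesulfonate, using 5 and 25 mM HEPES for each, and time acidification from the fluorescence protected during a post-stimulus acid quench. With little evidence to lean on, I want to see the outcome myself. If low HEPES or methanesulfonate permits complete but slow acidification, I will write that chloride hastens acidification, while the incomplete recovery depends on buffering.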